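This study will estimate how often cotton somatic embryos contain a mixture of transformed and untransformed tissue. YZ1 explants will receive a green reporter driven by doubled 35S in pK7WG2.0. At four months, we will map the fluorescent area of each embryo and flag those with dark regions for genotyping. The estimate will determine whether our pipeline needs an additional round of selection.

The customary approach is to validate the reporter in callus and treat later darkness as a sign of untransformed cells, but this assumes that brightness survives differentiation. For G3GFP it does not. Its strong callus signal becomes pale in four-month embryos, which could cause fully transgenic tissue to be flagged. Both sfGFP and Clover remain bright under identical regulatory control, so embryos do not simply turn this promoter off.

We will therefore proceed as follows:

1. Build the construct with sfGFP and maintain several independent lines.
2. Photograph embryos of equivalent stage at one unsaturated exposure, and subtract the signal of empty-vector embryos.
3. Tabulate dark regions by line, because silencing in individual lines is one possible source of lost fluorescence.
4. Genotype the flagged regions, since an image cannot establish why they are dark.

No other variant will be admitted until it has held its brightness through embryo formation across independent lines. We will base the decision about extra selection on sfGFP embryos whose mixed makeup is confirmed by genotyping.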